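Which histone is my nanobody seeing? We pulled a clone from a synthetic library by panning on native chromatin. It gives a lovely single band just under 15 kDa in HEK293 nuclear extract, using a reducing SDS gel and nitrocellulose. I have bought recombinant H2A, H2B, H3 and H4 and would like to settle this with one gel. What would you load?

Best answer: Most people would give each histone its own lane, but that can produce four blanks even when you have bought the right proteins. A nanobody can show a lovely extract band while recognizing only the H2A–H2B heterodimer. The two travel close together and apparently pair up again once SDS washes out.

So run your four singles and extract, but add three lanes: H2A+H2B, H3+H4 and the full set. Mix at equal molarity, with roughly 0.5–1 µg of each protein and the same quantity in its solo lane. Don't switch to a sharper gel, which could pull the partners apart.

If a solo lane lights up, that histone is sufficient. If a pair lights up and its members don't, binding needs both. Back that up with an overlay: incubate strips carrying one member with the other in solution, or with plain buffer, then wash and probe. Also do an ELISA comparing free histones with assembled complexes.

The evidence amounts to one nanobody, so I can't give you odds, but three extra lanes are cheap.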